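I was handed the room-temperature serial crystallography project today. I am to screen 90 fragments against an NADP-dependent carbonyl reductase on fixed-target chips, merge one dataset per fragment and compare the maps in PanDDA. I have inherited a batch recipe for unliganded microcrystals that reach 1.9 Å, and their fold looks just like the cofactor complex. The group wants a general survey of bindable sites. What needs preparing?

My comparison needs every chip to give the same background density. With NADP missing, its loops could settle differently from batch to batch, and PanDDA would report those differences as events. Merging won't necessarily remove that, and sharp diffraction doesn't exclude it. Nobody specifically needs the cofactor pocket, so I'll grow the microcrystals with NADP, keeping free concentration L high enough that L/(L + Kd) exceeds 0.95. The benefit is not established for every enzyme, so I'll run solvent-only chips first and see whether those loops stay ordered and free of events.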